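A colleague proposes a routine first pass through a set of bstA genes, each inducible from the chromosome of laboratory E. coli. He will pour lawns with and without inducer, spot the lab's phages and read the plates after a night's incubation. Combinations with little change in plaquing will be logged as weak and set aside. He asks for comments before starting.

The step to change is setting pairs aside. With BstA induced this way, protection is often stronger when judged by phage growth in liquid, so his discard pile could contain effective pairs. He should also infect induced and mock-induced broth cultures, in biological triplicate, at 100–1000 PFU/mL. After 2–4 hours of shaking, he should add chloroform, spin, and titer on a permissive strain without BstA, then compare how many times the phage multiplied in each. I recommend going ahead with both assays and assigning no weak scores until both are read.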